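Dear colleague,

Dead yeast can glow red. This matters when cells receive mating pheromone with sorbitol, a normally tolerable stress, because the combination kills many of them for unknown reasons. With red and green reporters for the two responses, the corpses look like cells that have chosen only one.

Similarly, deleting an inhibitory receptor subunit in adult mouse hypothalamic neurons first excites them, but can kill them weeks later, probably through overexcitation. The resulting obesity may be credited to altered signalling when it reflects a lesion. Both experiments mistake lost cells for changed behaviour. Now to your plan.

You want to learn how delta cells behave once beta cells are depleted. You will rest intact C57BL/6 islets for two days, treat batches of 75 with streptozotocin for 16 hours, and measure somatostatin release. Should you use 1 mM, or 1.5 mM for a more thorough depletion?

Your readout depends on cells that you assume the treatment will spare, and a stronger exposure may remove them too. Delta cells stand where the yeast and neurons stood, so their death would read as a need for beta-cell signals.

Start with 1 mM. It selectively depletes beta cells, whereas 1.5 mM kills nearly all islet cells, despite the drug's entry through the beta-cell transporter GLUT2. Nobody knows whether the others are poisoned directly or perish as the islet collapses. Since those doses come from one laboratory, run vehicle, 0.5, 1.0 and 1.5 mM yourself. Count living beta and non-beta cells by flow cytometry, each as a share of all cells, dead ones included. Keep a dose at which only the beta share falls.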